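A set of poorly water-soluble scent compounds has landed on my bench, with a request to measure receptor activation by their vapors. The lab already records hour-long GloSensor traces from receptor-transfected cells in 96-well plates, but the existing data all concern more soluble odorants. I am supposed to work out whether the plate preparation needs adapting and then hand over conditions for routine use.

These compounds dislike water, so leaving just a film over the cells sounds attractive. However, that reasoning considers only delivery. The cells may dry out, and I would be discarding reporter substrate too. Whatever the mechanism, hydrophobic odorants can also lose signal, with peaks around three times smaller at 20 µL than at 50 µL. My default will be a carefully matched 50 µL throughout.

Few receptors support that default, so I should verify it before the handover. I will try 20, 30, 40, 50, 60 and 70 µL, provided the odorant-bearing cotton clears the medium, on three independent occasions. For each volume and time, I will calculate 100 × (stimulated − unstimulated at that volume) / (peak difference at 50 µL), then compare maxima. I will look at raw baselines as well, because a dim well can produce a flattering fold change.

Parallel wells will receive forskolin directly, all at one final concentration. If that response also sags in shallow wells, I will suspect the cells or reporter ahead of vapor delivery.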